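Why would an enzyme work better later in a protocol? I've been reading that lysozyme, given only to intact bacteria, can leave purified complexes contaminated with wall-binding proteins. It probably misses sheltered wall, since digesting after lysis cleans things up.

I also read that lipid transfer between cultured cells can go undetected across a fine-pored insert, yet appear with unfiltered donor medium. Possibly the carriers are too big to pass. Both accounts suggest that something never arrived.

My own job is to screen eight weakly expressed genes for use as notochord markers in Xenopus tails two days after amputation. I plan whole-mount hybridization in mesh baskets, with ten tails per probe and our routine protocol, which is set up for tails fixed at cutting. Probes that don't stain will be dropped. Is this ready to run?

I'm moving a method from open material to closed material, where poor entry can pass for absence. My probes are the lysozyme or lipid, and the sealed notochord is their destination. Reagents get in through a fresh cut, but epithelium covers that within a day. I could discard good markers, so it isn't ready.

Since I want whole tails, I can't dispense with the barrier as those methods do. I'll first calibrate on two-day tails with a known notochord probe, using a 15-minute proteinase K digestion, 10-minute washes in PBS with 0.2% Tween, and about 24 hours in BM Purple with levamisole. I'll start the screen once sealed notochords stain, blastemas survive and sense controls stay pale.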